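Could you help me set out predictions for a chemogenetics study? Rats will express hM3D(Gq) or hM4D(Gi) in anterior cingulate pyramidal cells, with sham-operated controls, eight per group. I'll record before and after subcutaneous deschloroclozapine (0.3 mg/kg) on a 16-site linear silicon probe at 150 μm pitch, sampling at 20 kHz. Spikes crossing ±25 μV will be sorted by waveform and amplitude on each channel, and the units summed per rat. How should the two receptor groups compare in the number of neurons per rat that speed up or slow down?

The receptors set the starting expectation. Activating hM3D(Gq) depolarizes pyramidal cells, whereas hM4D(Gi) hyperpolarizes them and reduces transmitter release. Because these cells drive interneurons and one another, some units should move against the prevailing direction in either group.

Sorting each channel separately could count one neuron twice. That error need not cancel against shams, because it multiplies the number of responders and so inflates a large count more than a small one. However, spike amplitude falls steeply with distance, and well-isolated units generally lie within roughly 50 μm of a site. At 150 μm pitch, such a cell is at least about 100 μm from the next site, where it will usually be too small to sort. Some large pyramidal cells, or cells midway between sites, may cross 25 μV on both, but they should be a minority. A duplicate also changes in the same direction as its original, so even doubling every unit would preserve the balance of increases and decreases. Checking adjacent channels for near-simultaneous spikes would identify these cases.

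Detection also differs between conditions. Excitation can recruit previously silent cells and increase spike overlap, while inhibition can leave too few spikes to form a cluster. This would matter if only units sorted independently in both periods were retained, since the strongest responders would be lost. Sorting the whole recording together and keeping units that fall silent should leave only a modest bias.

The hM3D(Gq) rats should therefore have more neurons that speed up, and the hM4D(Gi) rats more that slow down, with a minority of opposite responses in each. Shams given the same drug should show fewer changes, reflecting mainly drift and injection effects. The totals of responsive neurons need not match between receptors, and reporting proportions alongside counts will allow for differences in unit yield.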